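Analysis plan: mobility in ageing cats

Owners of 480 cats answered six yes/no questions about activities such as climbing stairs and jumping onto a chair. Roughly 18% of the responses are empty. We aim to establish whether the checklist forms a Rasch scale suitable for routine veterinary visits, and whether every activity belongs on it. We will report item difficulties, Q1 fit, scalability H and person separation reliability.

**Primary analysis.** We will use marginal maximum likelihood on recorded responses alone, with H taken from pairwise tables. We will not insert each cat's most probable response. Doing so replaces a gradual response curve with a cutoff that survives refitting, so Q1 would often condemn a sound checklist even if owners skipped questions by chance. Rounded per-cat means are also excluded, because they can pass Q1 while inflating variance, H and reliability.

**Completed table.** If one is required, cats with at least four responses will receive random draws, with P(yes) = 1/(1 + exp(δ − θ)) for mobility θ and difficulty δ. Other cats will retain their recorded responses. Reported difficulties will remain those of the primary analysis.

**Checks.** Complete records will provide a second test of fit only. Because support for this procedure comes from limited settings, we will simulate our fitted scale and remove 18% of responses, first randomly and then preferentially from less mobile cats. Before removing any activity, we will compare rejection rate, H, reliability, latent variance and difficulty spread with and without deletion.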